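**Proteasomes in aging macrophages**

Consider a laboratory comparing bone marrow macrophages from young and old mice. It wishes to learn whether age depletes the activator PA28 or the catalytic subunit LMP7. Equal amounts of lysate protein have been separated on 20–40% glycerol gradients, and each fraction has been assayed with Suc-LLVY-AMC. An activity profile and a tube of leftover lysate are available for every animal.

The deciding measurement is an immunoblot of every lysate for both PA28β and LMP7, because cleavage is an unreliable guide to either protein. Although PA28 strongly stimulates purified cores, its absence can leave the macrophage gradient peak almost intact. When LMP7 is absent, standard β5 takes its position, and reports differ on whether cleavage then decreases, persists or increases. The disagreement is unexplained, and the PA28 evidence is limited, so each laboratory must calibrate its own preparation.

Process wild-type, PA28-knockout and LMP7-knockout cells in replicate. Locate the wild-type peak, usually near 31–33% glycerol, and express each sample's summed peak activity as a fraction of the wild-type sum. Choose thresholds from the separation between genotypes and the scatter within them.

An old animal with a faint band is depleted of that protein even if its profile is normal. A marked decline in both PA28 and activity points to a further defect, which calls for core α-subunit blots. A normal PA28β band does not exclude selective PA28α loss or failed docking.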